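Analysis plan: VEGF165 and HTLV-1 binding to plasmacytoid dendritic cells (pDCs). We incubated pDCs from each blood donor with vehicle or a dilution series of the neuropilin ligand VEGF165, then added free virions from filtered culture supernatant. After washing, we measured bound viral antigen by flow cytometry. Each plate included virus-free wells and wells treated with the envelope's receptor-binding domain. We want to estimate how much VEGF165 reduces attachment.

What a competition assay shows depends on the physical form of the virus. Virions embedded in an infected cell's surface matrix may be shielded from a soluble competitor, and a multivalent reagent such as heparin may even promote adhesion. With intact infected cells or isolated matrix, we could not presume inhibition.

Our input consists of filtered, free virions, so there is no surrounding matrix to shelter them and no infected cell to pair with a pDC. The standard competition analysis applies.

1. Gate on live, single pDCs and subtract each donor's virus-free fluorescence from all of that donor's readings.
2. Calculate percent inhibition at each dose as 100 × (1 − corrected treated signal / corrected vehicle signal).
3. Confirm that the receptor-binding domain lowers binding and that viability is comparable across doses.
4. Plot each donor's curve and report mean inhibition with confidence intervals, treating donors as the replicates.

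We will interpret a dose-dependent decline as competition for attachment, consistent with a role for neuropilin. The conclusion will apply to free virions.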